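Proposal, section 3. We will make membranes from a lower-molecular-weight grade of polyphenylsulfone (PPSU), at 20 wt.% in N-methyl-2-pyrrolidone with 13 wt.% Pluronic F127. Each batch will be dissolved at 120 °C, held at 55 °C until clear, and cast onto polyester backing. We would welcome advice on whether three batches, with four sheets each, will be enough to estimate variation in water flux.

Review. The replication depends on "until clear", which assumes that a warm blend is heading towards one phase. Where heating itself drives polymers apart, that endpoint never comes, and successive portions poured from a settling flask may differ in composition.

In the grade for which the behaviour is known, 20 wt.% PPSU with 10–15 wt.% F127 is two-phase from 20 °C to about 200 °C. Shorter chains could move the boundary, so for your grade this is a suspicion. If it holds, your sheet-to-sheet variance could largely record which layer you poured, and more sheets would not repair that.

The known recipe clears through chilling to about −16 °C and returning only to room temperature, where it separates slowly enough to be cast. Please try this before fixing the numbers. After all heating, hold sealed aliquots at 55 °C, at room temperature and at about 5 °C, and put another through an overnight stay at −16 °C and an unheated return to 20–25 °C.

If your grade behaves similarly, the warm aliquot should stay cloudy and the cycled one should become clear and smooth. In that case, replace the warm hold with the cycle, time the return of haze, and plan only as many sheets per batch as you can cast before then.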